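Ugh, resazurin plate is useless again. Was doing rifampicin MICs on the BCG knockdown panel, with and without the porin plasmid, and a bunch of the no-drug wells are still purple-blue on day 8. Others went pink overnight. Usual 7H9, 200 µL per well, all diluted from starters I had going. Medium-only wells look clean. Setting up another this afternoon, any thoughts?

Uneven inoculum is my bet, since starters of different ages give very different live counts. Today, use only those at OD 0.4 to 0.8, let clumps settle, match ODs and dilute to a final OD of about 0.005, remixing as you dispense. Wait on any that are overgrown or already depleted.

Check the old plate's pattern first. Slow wells that follow the starter fit inoculum, while slow edges suggest evaporation, so fill the perimeter with water and bag the plate. If only repressed strains without porin stayed blue, that may be your phenotype, so include unrepressed controls and try partial repression. If the slow ones are ESX-5 knockdowns with porin, even unrepressed, they may be sensitive to 7H9's copper and zinc, so check their growth with both omitted, keeping the iron.

Set up spare no-drug wells for each strain. Add resazurin to one around day 5, and develop that strain's series only when a spare turns pink within 24 hours, retesting every two days.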